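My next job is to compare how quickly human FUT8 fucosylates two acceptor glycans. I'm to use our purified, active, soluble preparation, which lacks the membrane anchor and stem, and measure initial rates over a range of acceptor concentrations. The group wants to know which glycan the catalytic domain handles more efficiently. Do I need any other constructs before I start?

Extra constructs would matter if I were tethering FUT8 to the membrane through an artificial stem. There, a flexible linker with the original residue count roughly halves activity, one about half that size doesn't, and I'd have to compare lengths.

Our protein is soluble and already active, though, and my question concerns only catalysis. It has no linker to size and no membrane spacing to get wrong. I'll use the preparation we have, hold the donor concentration constant, fit the rates and compare catalytic efficiencies for the two glycans.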